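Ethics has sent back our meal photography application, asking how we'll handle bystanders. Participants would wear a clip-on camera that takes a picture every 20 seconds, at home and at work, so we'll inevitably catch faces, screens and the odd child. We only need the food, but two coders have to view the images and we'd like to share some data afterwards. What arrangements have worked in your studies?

I haven't run studies myself, but the established approach is to let participants delete images first, restrict who sees the rest and share only food crops and coded data. Cite Kelly and colleagues' 2013 paper, "An ethical framework for automated, wearable cameras in health behavior research", and propose the following:

1. Limit capture. Angle the camera downwards, disable audio and location, and provide a pause button. Require removal in bathrooms, bedrooms, changing rooms, schools and clinics, and around confidential work.
2. Inform bystanders. Obtain household agreement, parental permission for resident children and written employer approval. Give participants an explanatory card with contact details for deletion requests, and explain to the committee why consent from passers-by is impracticable.
3. Secure the images. Use encrypted cameras where possible, upload to institutional storage and wipe devices between participants.
4. Let participants review privately and delete anything without giving a reason.
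5. Screen before coding. Use locally run software to select eating episodes and mask people, screens and documents. Have one named researcher check the output, since detectors miss reflections and partial faces.
6. Restrict viewing. Both coders sign confidentiality agreements and see only screened images, with access logged and downloads disabled. Destroy originals by a stated date, such as three months after coding checks.
7. Share in tiers, with separate consent. Release de-identified coded data openly, and manually checked food crops, stripped of metadata, under a data use agreement.

Include a procedure for images suggesting harm to a child or serious crime, naming your safeguarding lead and stating the limits of confidentiality on the consent form. In the UK or EU, attach a data protection impact assessment.

If the committee still objects, offer recording at mealtimes only or participant-taken photos, accepting that you'll miss more snacks. The latter also covers workplaces that refuse. A page of staged images, before and after masking, will show reviewers exactly how little the coders would see.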